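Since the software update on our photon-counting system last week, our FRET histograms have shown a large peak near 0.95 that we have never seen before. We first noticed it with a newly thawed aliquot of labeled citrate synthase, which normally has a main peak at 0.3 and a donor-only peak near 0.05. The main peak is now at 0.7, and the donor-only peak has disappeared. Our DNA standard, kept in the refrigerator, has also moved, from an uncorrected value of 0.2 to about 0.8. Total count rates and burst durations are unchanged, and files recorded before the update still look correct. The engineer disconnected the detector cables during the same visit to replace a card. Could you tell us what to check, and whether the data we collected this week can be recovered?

Your donor and acceptor channels are almost certainly swapped, and the data should be fully recoverable. Every peak has moved from E to 1 − E, including the DNA standard, so the new peak at 0.95 is your donor-only population. The protein aliquot is not to blame.

Most likely the detector cables were reconnected to the opposite inputs, although the update or new card could have changed the channel assignments. To confirm, measure free donor dye, which should now appear mainly in the channel labeled acceptor. Trace the cables and compare the software settings with an old file. Correct either the wiring or the assignment, powering down the detectors before moving cables, then check that the DNA returns to 0.2.

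For this week's data, keep the originals and reanalyze copies with the channels exchanged, starting from the burst search. Apply background, leakage, direct excitation and gamma corrections to the proper physical detectors. Simply mirroring a histogram works only for uncorrected values with channel-independent burst selection.

If you use lifetimes or pulsed interleaved excitation, recheck the time gates and instrument response, since the new card may have shifted the timing. Record these before changing anything, so that you have a calibration matching the affected files, and label both ends of the cables afterward.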